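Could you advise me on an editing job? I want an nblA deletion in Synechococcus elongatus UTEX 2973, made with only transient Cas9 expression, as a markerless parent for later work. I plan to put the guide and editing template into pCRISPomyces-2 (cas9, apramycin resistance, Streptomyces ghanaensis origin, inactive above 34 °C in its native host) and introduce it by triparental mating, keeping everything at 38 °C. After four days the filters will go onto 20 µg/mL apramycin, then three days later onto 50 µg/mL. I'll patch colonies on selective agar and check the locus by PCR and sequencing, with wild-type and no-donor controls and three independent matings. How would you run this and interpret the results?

The awkward point is that you want the plasmid to disappear while selecting for cells that keep it. A visible colony holds roughly a million cells or more, which takes at least 20 doublings. A non-replicating plasmid would end up in just one of those cells, and inherited resistance enzyme would be diluted a thousandfold within ten divisions. Even at a slow 6–12 hours per doubling on agar, your four-day mating allows ample time for that loss to begin.

The 34 °C limit describes replication in Streptomyces and need not carry over to a cyanobacterium. Colonies that regrow on 50 µg/mL apramycin therefore most likely maintain the plasmid, either freely or integrated through the homology arms. Spontaneous resistance is possible, but your no-donor plates will measure it. Cas9 toxicity may reduce colony numbers, although Cas9 cutting should also help eliminate unedited chromosome copies.

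I would expect edited colonies that still carry cas9 and the marker, so add a curing stage. Use selective patches to obtain bleaching-defective candidates, and confirm the deletion by sequencing with primers outside the arms, plus an internal nblA PCR to exclude remaining wild-type copies. Then passage without apramycin at 38 °C, streak for single colonies and replica-patch, allowing several rounds and possibly weeks. Keep only clones that are apramycin-sensitive, free of E. coli and PCR-negative for cas9 and the backbone. Recheck the locus and confirm that they stay green without nitrogen while wild type bleaches. Only then do you have a markerless parent.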